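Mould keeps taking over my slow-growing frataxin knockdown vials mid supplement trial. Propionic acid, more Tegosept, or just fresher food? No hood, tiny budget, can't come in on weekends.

I'd use fresher food plus propionic acid. Leave the Tegosept where it is, since more can slow development and stress mitochondria, which your knockdowns can ill afford.

1. Add propionic acid at 4 to 5 ml per litre once the food is below 60°C. It feeds into mitochondrial metabolism, so try a few knockdown vials first and introduce it to all arms with the next cohort. For the current one, rely on the remaining steps.
2. Cook weekly, let vials dry under clean cloth until the condensation clears, then plug, bag and refrigerate them.
3. Flip adults on Monday, Wednesday and Friday, which leaves weekends free.
4. For rearing vials, use more parents for a short lay, keeping density similar across arms. Plenty of larvae churn the surface and suppress mould.
5. Bag and freeze mouldy vials unopened, recording losses by arm. Use new plugs and wipe the bench, trays and incubator with 70% ethanol. You don't need a hood.

To find the source, incubate a few vials without flies for a week, with and without supplement. Mould only with supplement means remaking that stock, while mould in both points to food preparation or plugs. If both stay clean, the flies are probably carrying it, so flip the parents daily from Monday to Thursday before setting crosses.

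Even your usual Tegosept might hide a supplement's benefit in these flies. If you see none once the mould is under control, compare supplemented and plain food with and without Tegosept, in knockdowns and healthy controls, before dropping the supplement.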